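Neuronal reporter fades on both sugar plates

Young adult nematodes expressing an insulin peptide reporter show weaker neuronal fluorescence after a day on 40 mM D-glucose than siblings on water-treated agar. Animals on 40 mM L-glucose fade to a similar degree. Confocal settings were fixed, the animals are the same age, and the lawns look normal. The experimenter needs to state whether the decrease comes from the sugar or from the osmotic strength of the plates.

Repeat the experiment with equimolar sorbitol beside the three existing treatments, and record the cause as unresolved until then. Matching decreases suggest that glucose metabolism is unnecessary, but they do not establish osmolarity as the cause. L-glucose keeps the chemistry of glucose and can be active in its own right.

For each 10 mL plate, apply 400 µL of 1 M solute or water, let it dry for a day, and seed. Expose L4 larvae for 24 hours.

Calculate three differences with confidence intervals. If effects add, sorbitol minus water estimates the osmotic share, L-glucose minus sorbitol the nonosmotic share common to both glucoses, and D-glucose minus L-glucose the remainder. Attribute fading to glucose itself only when each glucose falls below sorbitol in a direct test, since a nonsignificant sorbitol effect is insufficient. Equal fading on all three points to osmolarity.

Confirm on killed bacteria, retaining sorbitol, and add an unrelated osmolyte if sorbitol is ambiguous. Evidence for L-glucose activity is limited, so check it for each reporter. None of these comparisons identifies a mechanism.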